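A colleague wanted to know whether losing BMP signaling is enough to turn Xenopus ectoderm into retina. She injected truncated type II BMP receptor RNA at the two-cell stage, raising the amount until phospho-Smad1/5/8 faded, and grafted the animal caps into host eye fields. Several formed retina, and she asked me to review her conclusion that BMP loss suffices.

Her conclusion is premature. This receptor can suppress Activin/Nodal–Smad2 signaling while BMP is only partly blocked, and losing both favors retina. She should titrate downward, blot phospho-Smad2 alongside phospho-Smad1/5/8 at stage 15, and graft at the strongest dose leaving loading-normalized phospho-Smad2 within control variation. If none exists, she must switch reagents or report dual inhibition. Laboratories disagree, so her own clutches should decide. Before making retina outside frog caps, she should compare cultures with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.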